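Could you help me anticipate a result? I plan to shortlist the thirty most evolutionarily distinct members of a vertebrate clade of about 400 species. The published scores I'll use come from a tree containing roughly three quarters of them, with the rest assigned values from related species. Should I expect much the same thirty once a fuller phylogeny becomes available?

Your thirty could change. The tree-derived scores may hold, but the assigned ones can be too high or too low, depending on the imputation method. Labs get differing results, so test both groups in your clade.

Label each score's origin, even far down the list. Using dated trees that include every species, divide each branch's length among its descendants, total each species' shares and take its median across trees. Compare old with new by group. If you can't do that, require independent evidence before admitting or rejecting an imputed species.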